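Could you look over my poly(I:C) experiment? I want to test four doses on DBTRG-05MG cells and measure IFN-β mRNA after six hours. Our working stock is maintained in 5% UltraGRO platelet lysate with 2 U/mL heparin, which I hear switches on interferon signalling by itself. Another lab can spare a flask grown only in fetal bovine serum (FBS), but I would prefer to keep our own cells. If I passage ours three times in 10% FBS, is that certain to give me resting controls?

No, three passages is a sensible first attempt with no guarantee attached. What you heard is right: your medium raises phospho-STAT1, phospho-STAT2, phospho-IRF3 and IFN-β mRNA without poly(I:C), and normalising to untreated wells masks the rise. Growing this line in 10% FBS does give a lower baseline. Cells with a history in lysate, however, may carry some activation over.

Take that flask, since you need it as a reference. Plate your unstimulated cells in their present medium, in 10% FBS, and in FBS with 2 U/mL heparin. Include some interferon-treated wells to verify responsiveness. Collect triplicates at 24 and 48 hours for a phospho-STAT1 blot and for IFN-β and MxA qPCR, and scale everything to the borrowed cells in FBS.

If yours read high, give them the two or three passages and measure again. Don't settle for halving the lysate, because phosphorylation stays raised at 2.5%. Run all four doses and their controls in FBS without lysate or heparin, using your own cells if they match the reference and the borrowed ones if they don't.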